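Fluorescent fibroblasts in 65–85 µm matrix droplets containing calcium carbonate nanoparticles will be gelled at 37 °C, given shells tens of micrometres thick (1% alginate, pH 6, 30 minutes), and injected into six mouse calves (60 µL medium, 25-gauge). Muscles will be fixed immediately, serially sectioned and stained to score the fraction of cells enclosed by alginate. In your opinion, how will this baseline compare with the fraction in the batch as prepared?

Because the muscles are fixed immediately, the cells have no time to migrate out or divide, and the shells have no time to degrade. Any real fall in the enclosed fraction would have to arise during delivery, so the question is whether the needle could tear or strip the alginate.

That would require either a tight squeeze or fluid stresses approaching the strength of the gel. A standard 25-gauge needle has a bore of about 260 µm. Taking shells of 20–40 µm, the coated droplets are roughly 105–165 µm across, so they can pass without being compressed. If 60 µL is delivered over about five seconds, the wall shear stress in watery medium is roughly 5–10 Pa, and each droplet spends only around a tenth of a second in the needle. Calcium-crosslinked 1% alginate typically has a stiffness in the kilopascal range, so this should deform it by about a percent or less. Even a softer shell or a several-fold faster push leaves a wide margin, making appreciable stripping unlikely.

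Once in the muscle, shells tens of micrometres thick are readily resolved, and serial sections allow each fluorescent cell to be placed within its surrounding capsule. Cells left uncoated during preparation contribute to both counts.

The baseline fraction of cells enclosed by alginate should therefore be essentially the same as in the prepared batch, within sampling and scoring variation across the six calves.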